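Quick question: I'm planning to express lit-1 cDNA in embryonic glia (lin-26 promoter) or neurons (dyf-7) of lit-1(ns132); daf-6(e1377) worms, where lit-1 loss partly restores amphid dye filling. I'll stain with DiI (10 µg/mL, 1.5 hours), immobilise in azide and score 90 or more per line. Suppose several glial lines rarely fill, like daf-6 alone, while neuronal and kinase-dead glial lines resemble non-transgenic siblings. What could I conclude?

Because lit-1 loss suppresses the daf-6 defect, successful rescue should abolish filling again, as the glial lines do.

The weak point is that rescue looks like damage. Excess active LIT-1 could disrupt the amphid independently of daf-6, and the kinase-dead control would miss any toxicity that requires catalysis. However, this would need to block filling almost completely in several independent lines, whereas simply replacing the missing kinase predicts exactly that outcome. Toxicity is the less likely explanation, and crossing an array into a daf-6(+) background, where animals should still fill, would check it.

The lin-26 promoter can also be active in other non-neuronal ectoderm, depending on the fragment. This limits the anatomical resolution, although glia remain the likeliest site because they build the channel that is defective in daf-6 mutants.

The supported conclusion is that LIT-1 acts in embryonic glia, through its kinase activity, to oppose DAF-6 in amphid channel formation. Glial expression is sufficient to reverse suppression, while expression from the neuronal promoter is not. This assumes that the inactive constructs are expressed, and it does not distinguish sheath from socket glia.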